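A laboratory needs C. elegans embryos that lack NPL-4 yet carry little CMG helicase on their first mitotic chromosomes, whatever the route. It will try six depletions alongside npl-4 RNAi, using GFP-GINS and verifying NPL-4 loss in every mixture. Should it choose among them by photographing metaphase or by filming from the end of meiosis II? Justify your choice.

Model answer: Combining RNAi treatments can weaken each, but NPL-4 loss is being verified.

A single late observation can hide earlier differences that have since faded. Oxygen-starved natural killer cells in mixed blood cultures, for example, release granules poorly on day three but match controls by day seven. In embryos, failed assembly and failed activation can both leave little mitotic CMG, possibly because inactive helicase is unstable. They are distinguished just after meiosis II, when GINS is absent from chromosomes in the first case and persists in the second.

That convergence may well occur here, but it misleads only someone naming the defective step. This laboratory accepts any route to low mitotic CMG. It should photograph metaphase, compare chromosomal GINS with that under npl-4 RNAi alone, and choose the depletion giving consistently low values.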